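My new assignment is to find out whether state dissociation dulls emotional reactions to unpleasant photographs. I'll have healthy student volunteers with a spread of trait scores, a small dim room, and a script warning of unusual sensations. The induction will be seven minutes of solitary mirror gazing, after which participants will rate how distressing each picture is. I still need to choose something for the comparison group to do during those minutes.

The obvious choice is a bland nature video. But watched alone in that room, it raises depersonalization/derealization (DPDR) in average and high dissociators, and absorption throughout the trait range. If dissociation does blunt emotion, my controls could be blunted too, and I might wrongly conclude that it doesn't.

An article gives no detectable DPDR increase, whatever the trait score. It still heightens absorption in average and high scorers, so I'll track the two separately, before and after, in both groups. My controls will read about art history, in the same room and light for equally long.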